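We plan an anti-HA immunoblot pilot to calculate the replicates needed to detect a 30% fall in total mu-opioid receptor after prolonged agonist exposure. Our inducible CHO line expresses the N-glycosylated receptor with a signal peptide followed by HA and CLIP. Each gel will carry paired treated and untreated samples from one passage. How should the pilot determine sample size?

Model answer: Gel-to-gel variation is the obvious concern, but pairing within gels handles it. The deeper issue is entrusting several molecular forms to one detector, since repetition never recovers what goes unrecognised. Influenza primers validated on bird viruses can keep failing on strong pig samples, probably through mismatch.

If agonist depletes mature receptor while the antibody sees only precursor, we would obtain a precise false negative. Anti-HA can miss the predominant mature, N-glycosylated form of similarly tagged M3, even denatured, for reasons unknown, so suspect it here.

First compare anti-HA and anti-SNAP/CLIP on identical lysates. Assign the anti-SNAP/CLIP bands using parental cells and about 6 µM tunicamycin throughout induction, which should eliminate the mature band. Sum mature and immature signals, normalise to loading, and calculate sample size from the variability of paired differences in those totals.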